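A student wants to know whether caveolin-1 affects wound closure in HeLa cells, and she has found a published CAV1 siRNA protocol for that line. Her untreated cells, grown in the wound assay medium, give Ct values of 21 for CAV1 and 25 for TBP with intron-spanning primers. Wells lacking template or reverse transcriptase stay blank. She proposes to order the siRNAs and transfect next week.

**1. What is the usual way to pick a line, and what is its flaw?**

People copy a published knockdown, which can leave them silencing a gene that is barely transcribed. Relative qPCR disguises this by setting any control to one. When abundance is unknown, they should consult control samples from unrelated RNA-seq studies, and reconsider lines where the gene consistently makes up less than about a millionth of the protein-coding total.

**2. Does that flaw affect this student?**

It does not. Concern begins with a Ct in the mid-thirties, or about five cycles later than the modestly expressed TBP. Her target appears four cycles earlier, so 2^−(21 − 25) puts it at roughly 16 times TBP. That measurement comes from her own cells under assay conditions, with clean controls, and public data would not overturn it.

**3. What should she do next?**

She should transfect as proposed, comparing at least two independent siRNAs with a non-targeting control. She can attribute altered closure to caveolin-1 if the protein falls, the siRNAs agree and an siRNA-resistant construct restores normal behaviour.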